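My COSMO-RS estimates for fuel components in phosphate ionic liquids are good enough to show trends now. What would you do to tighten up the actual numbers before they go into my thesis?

I'd calibrate the predictions against measured limiting activity coefficients for closely related phosphate liquids, and report the remaining error. COSMO-RS errors are often systematic within a solute family, so this usually gains more than a higher level of quantum chemistry.

In order, I would do the following:

- Collect benchmark data from ILThermo, covering alkanes, cycloalkanes, alkenes, aromatics and any sulfur compounds you need. Check the original papers for water content and, with GC results, interfacial adsorption, which makes alkane values too low.
- Compare BP-SVP-AM1, TZVP and TZVPD-FINE on a small subset if you have them. For hydrocarbons in diethyl phosphates, start with the cheapest, BP-SVP-AM1. It tends to run low, but TZVP runs lower and FINE can put alkanes about tenfold too high, though it suits alcohols, ketones and ethers. This doesn't hold everywhere, so check against your benchmark data and pick the level with the smallest root mean square error in ln gamma for each family.
- Fix one protocol per family, with the parameterisation matched to the calculation level, and include several conformers for flexible ions.
- Check the mole fraction convention before settling on a level. If you treat the liquid as an equimolar mixture of separate ions, the raw limiting activity coefficient must be halved to compare with experiment, unless the software has already converted it.
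- Fit measured ln gamma against calculated ln gamma for each solute family. Start with an offset, and add a slope or temperature term only if the residuals call for it.
- Validate by leaving out one whole ionic liquid at a time, because a random split of the points flatters the fit. Quote that error as your typical uncertainty, remembering that 0.2 in ln gamma is about 20%.

If little has been published on your liquids, measure five or six representative solutes at three temperatures in one or two of them. Failing that, calibrate on the nearest analogues and label the results as extrapolations. Where your conclusions concern extraction at realistic concentrations, test against a few tie lines too, since a correction at infinite dilution may not carry over.

In the thesis, show raw and corrected values with a parity plot, and state the software version and parameter file. Validate selectivities separately, and treat liquids that differ by less than the error as tied.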